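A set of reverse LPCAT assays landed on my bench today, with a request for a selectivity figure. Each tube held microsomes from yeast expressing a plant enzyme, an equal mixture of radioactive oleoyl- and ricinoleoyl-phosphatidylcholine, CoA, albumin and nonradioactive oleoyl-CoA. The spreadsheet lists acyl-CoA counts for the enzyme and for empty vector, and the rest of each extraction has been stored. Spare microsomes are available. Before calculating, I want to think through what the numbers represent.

These counts arise from two reactions in succession: LPCAT makes acyl-CoA, and the host's thioesterases break it down. The spreadsheet shows only what survived. Albumin preserves much of the oleoyl-CoA, but ricinoleoyl-CoA is cleaved around five times faster to begin with and gains little from albumin or the nonradioactive pool. I should expect just traces of it, even if ricinoleate leaves the lipid several times faster.

My main job, then, is to recover the missing label. I will run the stored chloroform phases on thin-layer plates and count both free acids. I must also confirm that the acyl-CoA samples included the denatured albumin, where most of the ester sits. For each fatty acid, I will add ester and free acid dpm, deduct the corresponding empty-vector sum and divide by specific radioactivity. My selectivity figure is the ratio of those amounts.

The ricinoleoyl-CoA step is an inference, so I want two checks. I will incubate each ester with empty-vector microsomes at our albumin concentration to see what survives. I will also repeat the assay with enough DTNB to exceed all free thiols. With CoA scavenged, any substantial remaining release would suggest a phospholipase.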